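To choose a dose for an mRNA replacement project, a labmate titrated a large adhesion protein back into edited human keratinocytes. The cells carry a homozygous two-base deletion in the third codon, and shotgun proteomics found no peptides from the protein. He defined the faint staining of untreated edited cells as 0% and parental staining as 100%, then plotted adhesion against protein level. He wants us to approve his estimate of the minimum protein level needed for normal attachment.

Setting untreated edited cells to zero is the standard normalization, but it assumes that they contain none of the protein, and this allele does not guarantee that. Transcripts with a frameshift beside the start codon can persist and produce protein, probably by initiating farther downstream, even past many out-of-frame ATGs. An empty peptide list offers little reassurance, because shotgun runs can miss protein that antibodies detect.

Any leak would make his threshold too low. If the residual fraction is r and his apparent threshold is x, the total present is r + x(1 − r). For illustration, with r at 0.10, an apparent requirement of 5% would really be nearly 15%. A tenth is only an approximate ceiling drawn from one protein, and other genes may leak more or nothing, so he needs his own value.

1. He should quantify the endogenous transcript in untreated cells by qRT-PCR. An undiminished level leaves translation plausible.
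2. He should locate the next in-frame ATG and list the domains and epitopes retained. At 0.11 kDa per lost codon, the product could look full length on a blot.
3. He should test whether several antibodies place the faint signal at adhesion sites.
4. He should generate a separate clone with the gene fully excised, checking for rearrangements and confirming loss of the mRNA.
5. Most importantly, he should stain parental, frameshift and excised cells side by side, adding long exposures of the normally brightest cells. Staining seen in the frameshift clone but missing after excision indicates leftover protein.
6. He should calculate r = (frameshift − excised)/(parental − excised) from unsaturated mean intensities.

If replicates cannot separate the two clones, his estimate stands. Otherwise, he should repeat the titration in the excised clone, since truncated and supplied protein may not work equally well. Meanwhile, he should subtract only independently measured background, such as secondary-only staining, and mark the threshold as provisional.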